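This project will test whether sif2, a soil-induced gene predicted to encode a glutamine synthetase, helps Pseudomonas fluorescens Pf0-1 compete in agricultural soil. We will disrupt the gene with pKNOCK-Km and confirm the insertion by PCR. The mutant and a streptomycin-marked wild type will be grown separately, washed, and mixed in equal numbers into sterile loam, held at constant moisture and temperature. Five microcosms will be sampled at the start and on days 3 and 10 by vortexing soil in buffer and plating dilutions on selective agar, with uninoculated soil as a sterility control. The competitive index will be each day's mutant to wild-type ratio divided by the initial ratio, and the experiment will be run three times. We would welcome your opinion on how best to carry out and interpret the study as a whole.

I first ask whether the plate counts will follow the two strains faithfully. Kanamycin and streptomycin distinguish them, sterile soil removes competing colonies, and dividing by the starting ratio corrects for unequal inoculation. A pKNOCK insertion can recombine out without selection, however, and those cells would grow on neither antibiotic. To mimic even a twofold defect, about half the mutant lineage would have to lose the insert. Excision is normally far too rare for that over the modest number of generations in soil, and comparing antibiotic-free counts with the summed selective counts would reveal any large loss.

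Next I wonder whether a difference would belong to sif2. Streptomycin resistance can carry a cost, as can the inserted vector, and the insertion could affect downstream genes. Marker costs are often small, but a few percent per generation over roughly ten generations could explain an index of 0.7 or 0.8. They are much less likely to explain a severalfold loss. Competing the marked wild type against a neutral kanamycin-marked strain would set the baseline, and complementation would secure the attribution.

I also consider the soil. Sterilisation can release ammonium, and Pseudomonas has other glutamine synthetase genes, so a requirement for sif2 could be masked. That limits how far a negative result extends, but the comparison in this loam remains valid.

I would go ahead with the design, harvesting both strains at the same growth phase and inoculating well below the soil's carrying capacity so that they have room to grow. I would take the initial ratio from cells recovered from soil and report absolute counts alongside the log competitive index. An index consistently below the marker baseline, and restored by complementation, would show that sif2 aids competition in sterile loam. An index near one would mean no detectable contribution under these conditions. Extending either conclusion to field soil would require a follow-up with the native community present.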